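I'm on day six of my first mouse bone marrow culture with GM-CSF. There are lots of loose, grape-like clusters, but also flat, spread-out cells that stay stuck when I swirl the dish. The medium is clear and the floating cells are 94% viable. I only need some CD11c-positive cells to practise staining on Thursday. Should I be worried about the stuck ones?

No, that is just how a day-six GM-CSF culture should look. The loose, grape-like clusters are developing dendritic cells, and the flat, firmly attached cells are mostly macrophages, which always grow alongside them. With clear medium and 94% viability, you should have plenty to practise on.

If Thursday is more than a day or two away, replace half the medium now and every two days with fresh medium containing your usual GM-CSF, typically 20 ng/ml. Spin down what you remove and return the cells to the dish, since the floating ones are those you want. Anywhere from day six to about day ten is fine for harvesting.

On Thursday, collect the medium and rinse it gently over the dish a few times to release the clusters, leaving the stuck cells behind. Spin at 300 g for five minutes and resuspend in cold PBS with 2% FBS and 2 mM EDTA. Use about 200,000 to 500,000 cells in 100 µl per tube. Block with anti-CD16/32 for ten minutes, because these cells carry plenty of Fc receptors, then add anti-CD11c at the supplier's suggested amount for 20 to 30 minutes on ice in the dark. Wash twice and filter before running.

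Include a viability dye, an unstained tube and, if you use several colours, single-stain controls and a tube with everything except CD11c. These cells are large and fairly autofluorescent, so you may need lower scatter settings than for lymphocytes. Commonly around 60 to 80% of the harvested cells are CD11c-positive, with leftover granulocytes making up much of the rest.

If you have an MHC II antibody, add it for a more interesting practice plot, as you should see both intermediate and high populations among the CD11c-positive cells. Keep the dish with some medium in it until you have counted, too. Many of the stuck cells also express CD11c, and you can lift them with cold PBS and EDTA if you run short.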